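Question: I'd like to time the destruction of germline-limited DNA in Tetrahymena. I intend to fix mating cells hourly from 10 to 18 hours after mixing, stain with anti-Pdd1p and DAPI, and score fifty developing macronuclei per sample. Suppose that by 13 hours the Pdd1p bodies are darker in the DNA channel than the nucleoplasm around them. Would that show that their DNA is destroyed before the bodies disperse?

Best answer: You would be using loss of signal to date the loss of a substance, just when that substance is being repackaged. Material that becomes harder to stain looks like material that has gone, so such a clock can run early.

In your series, DNA is moving into heterochromatin bodies, which are known to stain poorly with DAPI while they still contain it. An anti-DNA antibody lights them up strongly, and FISH finds germline-limited DNA within them. You could therefore record destruction at a stage when the DNA is probably accumulating. The poor staining is unexplained, so changing dyes is no assured cure.

Run the series with a sequence-independent antibody to double-stranded DNA, raised in a different host from your anti-Pdd1p. Define the bodies by Pdd1p and compare their antibody signal with the nucleoplasm at each hour, checking that it is sensitive to DNase and survives RNase. On parallel slides, do FISH for a repeated eliminated element, hybridizing before you immunostain. That tells you how long the element remains detectable in the bodies, though not whether it has been excised.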